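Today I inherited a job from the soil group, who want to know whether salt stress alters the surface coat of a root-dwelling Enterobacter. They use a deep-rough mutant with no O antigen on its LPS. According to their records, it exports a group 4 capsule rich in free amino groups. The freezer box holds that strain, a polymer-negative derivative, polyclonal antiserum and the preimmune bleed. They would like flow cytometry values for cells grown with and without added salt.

What matters most is securing the capsule before I wash anything. Without a link to LPS, it probably comes away during handling, so live cells could read low and inconsistently. Adding fixative at the end cannot bring it back. I am tempted to spare the amino groups from formaldehyde, but they are probably what lets it fasten the chains to each other and to surface proteins, and polyclonal recognition can withstand that treatment.

1. I will dilute overnight cultures to OD600 0.05 in each medium and harvest at 0.5.
2. I will pellet them gently, once, with no preliminary rinse.
3. I will resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, or roughly 0.2% formaldehyde. Tris, glycine and BSA stay out because they compete for it.
4. I will leave the tubes mixing overnight at room temperature.
5. After washing away the fixative, I will apply antiserum for one hour at 4°C, titrating between 1:500 and 1:10,000 for the clearest separation from the negative derivative.
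6. I will wash with 1% BSA in PBS and apply fluorescent secondary for one hour on ice.
7. I will wash, post-fix on ice for 20 minutes in 4% formalin in PBS, and run the samples.
8. I will subtract each secondary-only mean from the matching stained mean.

This approach rests on a single polymer, and the mechanism is an inference. Before comparing salt conditions, I will divide several independent cultures between live and fixed staining, with the negative derivative and preimmune bleed under both treatments. Brighter, more consistent staining with clean controls would justify continuing. A drop would make me shorten fixation, and dot-blotting the washes would test for shedding. Because the question concerns the surface, I will also verify that an antibody to a periplasmic protein cannot enter the fixed cells.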